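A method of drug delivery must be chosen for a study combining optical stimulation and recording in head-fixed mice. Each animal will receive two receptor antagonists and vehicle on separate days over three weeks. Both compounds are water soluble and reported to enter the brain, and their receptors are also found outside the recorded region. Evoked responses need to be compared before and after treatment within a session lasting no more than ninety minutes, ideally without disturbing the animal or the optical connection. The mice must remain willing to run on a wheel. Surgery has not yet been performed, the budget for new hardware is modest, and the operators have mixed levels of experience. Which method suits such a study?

A temporary subcutaneous catheter suits this study best, since it is cheap, easy to learn and allows dosing without touching the mouse.

1. After habituation, insert a 26 gauge flexible catheter under the back skin before each session and tape down the primed line.
2. Record 20 minutes of baseline, inject 5 ml/kg slowly, allowing for dead volume, and compare responses 20 to 50 minutes later.
3. Counterbalance treatments at least three days apart, using doses piloted to preserve running.

Systemic dosing cannot show where the drugs act. It can also miss a local effect, as with mecamylamine and dopamine evoked optogenetically from corticostriatal terminals, though your drugs may differ. If you need to locate the effect or trust a null result, or effective doses stop running, implant a guide cannula beside the fiber and infuse 300 to 500 nl at 100 nl per minute. Run the dose pilot before surgery so that this option stays open.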